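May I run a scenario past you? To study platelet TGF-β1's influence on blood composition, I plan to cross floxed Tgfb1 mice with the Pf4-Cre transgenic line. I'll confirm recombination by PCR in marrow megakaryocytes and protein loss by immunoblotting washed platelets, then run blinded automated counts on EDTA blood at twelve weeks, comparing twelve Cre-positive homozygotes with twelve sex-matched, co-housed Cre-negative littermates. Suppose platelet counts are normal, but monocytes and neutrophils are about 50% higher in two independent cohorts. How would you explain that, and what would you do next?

A developing myeloid cell receives TGF-β1 from nearby megakaryocytes, from macrophages and from itself, well before it circulates among platelets. Losing the megakaryocyte supply could therefore alter its production without any role for circulating platelets.

The cell or its ancestors may also have expressed Pf4-Cre, and even brief expression deletes the gene permanently. This transgene can act in some stem cells, leukocytes and tissue macrophages. Neighbours might compensate for sparse deletion of a secreted factor, but TGF-β1 is activated and used locally, and mild inflammation from macrophage deletion could plausibly raise counts by 50%. Megakaryocyte PCR and platelet blots would look identical either way, and a second cohort would reproduce the same confounding.

The increase is thus probably real, but cannot yet be assigned to platelet TGF-β1. The next step is quantitative genomic testing for Tgfb1 deletion in sorted stem cells, monocytes, neutrophils, T cells and tissue macrophages, alongside histology for inflammation. DNA testing avoids false reporter signals from adherent platelets. The cross should then be repeated with the more restricted Gp1ba-Cre, confirming comparable protein loss. Persistence would support a megakaryocyte or platelet source, whereas disappearance would implicate Pf4-Cre activity elsewhere.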